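Something that cannot reach its destination is easily recorded as absent. In tadpole tails, RNA stains enter the notochord, a stiff internal rod, readily after amputation but poorly once the wound seals. A gene can therefore seem to switch off when only access has changed. Any measurement that requires crossing a barrier carries this risk.

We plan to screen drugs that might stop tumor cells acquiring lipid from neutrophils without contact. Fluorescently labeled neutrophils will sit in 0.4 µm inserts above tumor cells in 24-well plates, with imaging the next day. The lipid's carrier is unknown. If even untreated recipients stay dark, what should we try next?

This assay also requires a crossing, and whatever is stopped goes uncounted. The membrane corresponds to the sealed wound, and the lipid's carrier to the stain. Large vesicles or droplets may be held back, so we could abandon a workable screen believing that contact is essential. Unlike the wound, however, this barrier can simply be left out.

Inserts can miss neutrophil lipid transfer that conditioned medium reveals, so always run both. Incubate labeled, washed donors in dye-free medium for about 24 hours. Remove the cells at 300 × g for five minutes, keeping any floating lipid. Apply 500 µL per well, unfiltered, and image at 6 and 24 hours. If only this route works, suspect large carriers and screen the drugs with the medium.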